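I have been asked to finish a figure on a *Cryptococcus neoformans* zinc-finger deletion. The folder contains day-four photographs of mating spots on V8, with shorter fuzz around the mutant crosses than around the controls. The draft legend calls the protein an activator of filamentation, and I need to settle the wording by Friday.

Could a lost repressor look like this? Yes, it could give filaments by about 8 hours and little fuzz later, so I need onset and interior counts. I'll spread diluted, count-matched crosses on thin V8 slides and score filaments per microcolony in the sparse interior at about 8, 18 and 44 hours. If the mutant starts sooner and makes more, I'll write "repressor". If it starts later and makes fewer, "activator" stays. Labs differ on this reversal, so I'll check it against spots made the same morning.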